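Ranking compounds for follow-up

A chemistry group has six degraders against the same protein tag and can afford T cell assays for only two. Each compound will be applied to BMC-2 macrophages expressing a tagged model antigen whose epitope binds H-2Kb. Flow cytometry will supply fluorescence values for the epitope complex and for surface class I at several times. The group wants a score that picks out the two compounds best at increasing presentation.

Build the score from the epitope signal without dividing by total H-2Kb. With dTAG-7, degrading the model antigen in BMC-2 cells raises total H-2Kb too, so allow for the same with related compounds. A ratio divides each compound's induction by its own rise in the total. This compresses the scores and can reorder them, while excluding compounds that raise H-2Kb could remove the best candidates.

1. Run every compound and its vehicle on tagged-antigen, untagged-antigen and antigen-free cells. Include a two-hour sample, since the dTAG-7 response peaks around then and slowly fades.
2. Stain separately for the complex, H-2Kb and H-2Db, which does not present the epitope.
3. Subtract the complex-stain fluorescence of antigen-free cells, then calculate 100 × (1 − untreated/treated). List the H-2Kb change in its own column.
4. Investigate a broader drug effect for any compound that raises totals in antigen-free cells. If both allotypes rise only in expressing cells, consider other target peptides or consequences of target loss.

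Advance the two highest scorers that leave parental totals, H-2Db, and the abundance and presentation of untagged antigen unchanged.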